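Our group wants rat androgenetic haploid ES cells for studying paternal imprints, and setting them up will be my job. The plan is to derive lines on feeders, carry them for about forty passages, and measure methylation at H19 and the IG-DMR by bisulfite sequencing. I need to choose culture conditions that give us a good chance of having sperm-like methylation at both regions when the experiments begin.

Ordinarily I'd keep one medium throughout, but in mouse androgenetic haploid cells that fails even with a2i/LIF (Src inhibitor, GSK3 inhibitor and LIF). In serum medium both imprints fade, and outgrowths started in serum-free N2B27 cannot be passaged. Mouse lines keep both marks to about passage 60 when derived in DMEM with 15% serum and moved to N2B27 after one or two passages, always in a2i/LIF.

That protection is unproven in rats. I'll try this schedule first, sequence both regions early and every ten passages, and bank the lines that stay methylated.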